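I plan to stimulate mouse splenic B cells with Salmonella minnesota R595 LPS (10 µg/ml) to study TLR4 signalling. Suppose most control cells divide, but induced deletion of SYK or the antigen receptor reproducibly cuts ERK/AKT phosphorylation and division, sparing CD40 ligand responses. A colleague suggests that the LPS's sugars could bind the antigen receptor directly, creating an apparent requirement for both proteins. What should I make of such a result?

The obvious reading is that TLR4 needs the antigen receptor and SYK to activate ERK and AKT fully and drive division. The preserved CD40 ligand responses support this, because they show that the deleted cells remain able to signal and proliferate.

Your colleague's alternative would undo that reading if the LPS were acting as an antigen for the responding cells. Deleting the receptor or SYK would then simply remove a second, conventional antigen signal. This is a reasonable thought for smooth LPS, whose long, repeating O-polysaccharide can cross-link the receptors of B cells specific for it. To explain your result, however, the preparation would need to carry structures recognised by a large share of the B cells in the culture.

R595 is a deep rough mutant. Its LPS consists essentially of lipid A and a couple of Kdo sugars, with no O-polysaccharide or outer core, so the main candidate for carbohydrate recognition is absent. Some antigen receptors can recognise Kdo or lipid A, but such clones make up only a small fraction of a normal, diverse splenic repertoire. They could not account for most of the control cells dividing. Nor would they plausibly account for a large share of the population's ERK and AKT phosphorylation, which occurs long before any rare clone could expand. The high dose of 10 µg/ml might recruit a few more weak binders, but it would not give most B cells a shared specificity.

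Direct recognition of the sugars is therefore not a credible explanation here, and the original reading holds. The antigen receptor and SYK are required for full TLR4-driven ERK and AKT activation and proliferation in these cells, irrespective of the receptor's specificity for LPS.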